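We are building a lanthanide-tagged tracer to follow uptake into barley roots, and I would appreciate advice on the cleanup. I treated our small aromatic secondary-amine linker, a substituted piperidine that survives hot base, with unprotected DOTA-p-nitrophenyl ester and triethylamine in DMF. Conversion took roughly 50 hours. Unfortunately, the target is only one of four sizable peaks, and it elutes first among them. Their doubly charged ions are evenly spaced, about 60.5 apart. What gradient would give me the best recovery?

The usual first move is to flatten the gradient, but even perfect separation would lose everything in those other three peaks. A spacing of 60.5 at double charge means 121 in mass. You most likely have your tracer carrying one, two and three surplus p-nitrophenyl groups, which come off on warming.

Verify the masses against linker + 386.18 + 121.02n. Then, before adding acid or stripping off solvent and base, **hold the stirred reaction at 70 °C for three hours**. Your ligand's stability makes this suitable, whereas a protein would be ruled out.

Rerun a cooled sample, expecting the four peaks to become one larger target peak. Should any adduct survive, extend the heating an hour at a time and stop if breakdown products emerge. Three hours is a working value, so let your own traces decide. A little water might help very dry DMF, but that is untested and belongs in an aliquot.

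Finally, evaporate and use an ordinary C18 water/acetonitrile gradient with 0.1% TFA, tracking p-nitrophenol at 317 nm. Keep fractions of at least 95% purity without adducts or bound metal.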